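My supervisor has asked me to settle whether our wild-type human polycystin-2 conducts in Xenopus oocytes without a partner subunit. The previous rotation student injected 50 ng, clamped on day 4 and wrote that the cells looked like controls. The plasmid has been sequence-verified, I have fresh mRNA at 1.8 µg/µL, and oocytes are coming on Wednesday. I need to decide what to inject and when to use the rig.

A blank on day 4 tells me very little. Even 90 ng would be invisible between days 3 and 5, yet can produce a clear current by day 7. Waiting is my most important change.

I will inject 50 nL, which delivers 90 ng, and record the following Wednesday, keeping enough spare cells to cover losses. My bath will be buffered 100 mM NaCl with calcium left out, and I will run 400 ms steps between −100 and +100 mV from a holding potential of −50 mV.

A week-old cell might simply be leaky. I therefore need three more groups injected that day: water, dominant-negative D643K alone, and wild type plus D643K at 1:1. Real channel current should fall in the mixture, while D643K alone should resemble water. Day 7 is only one lab's working choice, so these controls will be my test of it.

F604P would be quicker, but it cannot answer for wild type. Even its response to polycystin-1 can run the opposite way.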